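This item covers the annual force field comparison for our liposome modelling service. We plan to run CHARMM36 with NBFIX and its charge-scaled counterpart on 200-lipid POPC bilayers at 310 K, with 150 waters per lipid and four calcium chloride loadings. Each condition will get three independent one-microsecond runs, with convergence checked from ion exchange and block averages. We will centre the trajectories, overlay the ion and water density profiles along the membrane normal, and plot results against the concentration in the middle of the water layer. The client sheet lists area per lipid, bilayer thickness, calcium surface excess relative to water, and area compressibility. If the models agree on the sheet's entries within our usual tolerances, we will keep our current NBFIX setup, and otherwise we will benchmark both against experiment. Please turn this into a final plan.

Our decision rests on agreement between the models, so we need to consider whether they could agree for an empty reason. Area per lipid and thickness are closely coupled and may respond only modestly to calcium, while compressibility is noisy. Those entries could match despite quite different binding. Calcium surface excess, however, responds directly to how much calcium the membrane accumulates, so a substantial difference in affinity should reach the sheet.

Equal salt loadings could mislead us, because a more strongly binding membrane depletes its solution further. Plotting against the concentration in the middle of the water layer handles that. With 150 waters per lipid, the layer is roughly 14 nm thick, probably enough for a bulk plateau unless the solution is very dilute, and the profiles will show whether we have one. Slow calcium unbinding could leave both models resembling their starting states, but the ion exchange check, block averages and independent runs should expose that.

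The surface excess is an integral, so calcium buried among the phosphates could give the same value as calcium held loosely farther out. Our overlaid profiles would distinguish those arrangements. Such a difference would matter if we reported binding sites or zeta potential, but it would not invalidate any of the four entries we supply. Both models could also share an error inherited from their common parameters. Agreement therefore tells us only that switching would not change the sheet, which is enough for this decision.

We will run the plan as written, with two models, four loadings and three replicates, totalling 24 microseconds. We will compare the four entries at matched mid-layer concentration, keep NBFIX if they agree within our usual tolerances, and benchmark both models against experiment if they do not.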